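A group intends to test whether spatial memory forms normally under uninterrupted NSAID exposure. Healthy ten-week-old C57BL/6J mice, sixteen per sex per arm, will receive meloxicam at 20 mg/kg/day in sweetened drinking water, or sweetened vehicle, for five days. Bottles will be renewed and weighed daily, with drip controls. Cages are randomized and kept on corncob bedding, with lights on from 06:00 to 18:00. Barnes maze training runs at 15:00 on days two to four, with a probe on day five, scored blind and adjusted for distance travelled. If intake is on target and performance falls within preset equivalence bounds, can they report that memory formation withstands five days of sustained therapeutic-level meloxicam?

Daily bottle weights, corrected for drips, establish how much drug a cage consumes in 24 hours. The claim of sustained exposure also depends on when it is consumed, and mice do most of their drinking in the dark.

What is left by 15:00? The lights will have been on for nine hours, and mice clear meloxicam with a half-life of a few hours, far faster than people do. Taking three to four hours for illustration, only about an eighth to a fifth of the dawn concentration would remain without further drinking. Training and the first hours of consolidation would therefore fall near the daily trough.

Could the dose or the sweetener bridge that gap? Possibly, since 20 mg/kg/day is generous and mice do sip during the day. But sweetening does not abolish the drinking rhythm, and with such rapid clearance, five days brings little accumulation. A subtherapeutic trough is a real risk, and intake could be exactly on target while it occurred. Equivalent performance might then mean only that the mice learned when little drug was acting.

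The other concerns are better covered. Randomization and blind scoring address allocation and observer bias, distance travelled helps expose locomotor differences, and preset bounds prevent a merely nonsignificant result from passing as equivalence. None of these measures exposure. Moving training into the night would probably raise levels during learning, but would still leave the word "sustained" unsupported.

As designed, they could report equivalent memory during five days of access to medicated water. For the stronger claim, they should first measure plasma meloxicam in satellite mice of both sexes on the same regimen, at 15:00 and just before lights-off on days two and five, against a therapeutic threshold chosen beforehand. If levels stay above it, the study can proceed with the intended wording. If they fall below, the group should switch to continuous delivery that holds that level before running the maze.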